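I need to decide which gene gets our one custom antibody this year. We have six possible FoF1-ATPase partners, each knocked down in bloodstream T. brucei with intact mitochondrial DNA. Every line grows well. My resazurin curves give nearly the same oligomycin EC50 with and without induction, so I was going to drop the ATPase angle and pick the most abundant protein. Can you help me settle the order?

Hold the order until you have tested carboxyatractyloside. Oligomycin sensitivity changes only around twofold even after heavy subunit loss, so your curves could conceal real partners. Inhibiting the ADP/ATP carrier, which provides the enzyme's substrate, can produce shifts above tenfold.

Few knockdowns support this, so include a known subunit line. Induce for four days, span four orders of magnitude up to roughly millimolar, and divide uninduced by induced EC50. Shortlist ratios beyond parental variation, then choose a gene whose knockdown depletes FoF1 on native gels, checking carrier levels too.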